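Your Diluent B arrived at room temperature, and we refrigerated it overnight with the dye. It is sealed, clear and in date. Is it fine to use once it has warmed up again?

Yes, it is fine to use. Diluent B tolerates both room temperature shipping and refrigeration. Let it reach room temperature before opening, mix gently, and use it as normal.

Warm the dye too, tightly capped and protected from light, since its ethanol evaporates easily. If crystals have formed in the cold, warm it briefly at 37 °C and vortex until they dissolve, then make your working solution just before use.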